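A cell biologist would naturally assume that a lung culture which passes nanoparticles slowly has cells that transport slowly. Yet cultures build surface liquid of different depths, and a deeper layer possibly delays the particles before they reach any cell.

Likewise, disease genes look distinctive in interaction networks partly because they come from functions with distinctive connections. Against controls with the same functions, the gap usually narrows. In both cases, an accompanying trait may contribute to the number being compared.

Exercise.

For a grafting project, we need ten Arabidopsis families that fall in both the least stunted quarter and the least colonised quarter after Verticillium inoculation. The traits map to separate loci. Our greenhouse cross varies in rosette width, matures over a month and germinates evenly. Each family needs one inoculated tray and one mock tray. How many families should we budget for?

Solution. Multiplying a quarter by a quarter suggests 160 families, but that assumes independence. Time to maturity is the accompanying trait here, like liquid depth or gene function, with the complication that it is associated with both scores. Slow families tend to be less colonised but more stunted. Doing well on one criterion therefore makes doing well on the other less likely, and 160 families would probably leave us short.

Separate loci can coexist with a correlation that runs through development, so estimate it before booking space. In a pilot, take days to maturity from the mock trays, express height relative to those trays, and measure colonisation at first fruit maturity. Multiply the height–maturity correlation by the colonisation–maturity correlation, and compare the product with the observed height–colonisation value.

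If both come to about +0.3 and the traits are roughly normal, about one family in thirty will qualify. Budget some 300 families for an expected ten, add a margin, and screen for each trait separately.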